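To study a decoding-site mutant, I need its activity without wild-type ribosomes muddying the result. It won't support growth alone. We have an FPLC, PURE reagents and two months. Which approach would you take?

I'd use MS2-tagged ribosomes, expressed alongside the wild type, then affinity-purify the mutant 30S and assay it in ribosome-free PURE. Assuming E. coli, two months is realistic, especially if you request existing plasmids now.

- Put the mutation in an inducible rrn plasmid with the MS2 hairpin in the 16S spur (helix 6). Keep it repressed until a two to three hour induction, since decoding mutants can be dominantly toxic.
- Capture with GST-MS2 coat protein on a glutathione column. Wash at about 1 mM magnesium to dissociate subunits and shed untagged 30S, then elute with glutathione.
- Reactivate at 42°C for 15 minutes in 20 mM magnesium, add purified wild-type 50S, and start near 1 µM ribosomes in PURE.
- Measure contamination by allele-specific primer extension, aiming for under a few percent.

Include tagged wild type, 50S alone and a mock purification from untagged cells. If the mutant is very weak, add the spectinomycin resistance mutation C1192U to both tagged constructs and suppress residual wild type with the drug.

An orthogonal anti-Shine-Dalgarno system with a matching reporter is quicker if you only need relative activity or fidelity in cells, and makes a good fallback. If you use it in PURE, first test the reporter with wild-type ribosomes alone, since leak varies between setups and could mask a weak mutant. If it leaks, try swapping the standard strong Shine-Dalgarno sequence and the anti-Shine-Dalgarno for their complements, then retest. Reconstituting 30S from transcribed rRNA avoids wild-type contamination, but low activity makes it risky on your schedule.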